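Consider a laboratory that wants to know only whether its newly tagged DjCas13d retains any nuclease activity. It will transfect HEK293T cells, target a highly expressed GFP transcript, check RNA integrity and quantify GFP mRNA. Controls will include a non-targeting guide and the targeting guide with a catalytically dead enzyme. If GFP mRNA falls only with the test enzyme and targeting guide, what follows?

Silencing by the guide or by binding alone is excluded by the dead-enzyme control.

The integrity check invites more thought, since a test with an additional requirement can miss real events. In saturation-transfer NMR, a sugar's contact with a protein can vanish when its lines broaden, probably through exchange. Similarly, DjCas13d aimed at abundant RNA can alter hundreds of genes without visibly breaking rRNA. Downstream studies of such targets should favour hfCas13d and check for the effect, as laboratories' results are mixed.

To mislead, however, hidden cutting must be mistaken for something else. Here it may well occur, but it would itself be nuclease activity, which is all that is being asked about. The laboratory should run the comparison unchanged and, given that result, conclude that the tagged enzyme is active.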